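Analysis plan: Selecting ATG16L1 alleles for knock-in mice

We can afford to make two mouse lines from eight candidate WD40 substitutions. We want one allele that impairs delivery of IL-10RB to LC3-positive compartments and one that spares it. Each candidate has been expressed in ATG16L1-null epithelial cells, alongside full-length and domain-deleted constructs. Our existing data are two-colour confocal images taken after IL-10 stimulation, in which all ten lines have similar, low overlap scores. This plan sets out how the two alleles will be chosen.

Before choosing any allele, we will repeat the imaging in cells pretreated with bafilomycin A1. The existing scores cannot guide selection, because visible overlap depends on both how often the receptor arrives and how long it stays. IL-10RB probably passes through quickly, leaving functional and defective alleles alike near background. Bafilomycin reveals the difference, probably by slowing trafficking and degradation. Its inhibition of V-ATPase-driven lipidation, another WD40-dependent process, is no reason to omit it, since IL-10RB overlap remains WD40-dependent in its presence.

1. We will express LC3B stably at matched levels in all ten lines.
2. Cells will receive 75–100 nM bafilomycin in complete medium for one to two hours. Any surface labelling will follow on ice, with the drug present.
3. We will add warm medium containing bafilomycin and 50 ng/ml IL-10, initially for 30 minutes. Using the two controls, we will settle on the shortest exposure that clearly separates them.
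4. For LC3 antibody staining, cells will be fixed in 100% methanol at −20°C for five minutes.
5. Each cell's score will be its LC3-positive receptor vesicles divided by all its receptor vesicles. Totals will be reported separately, because WD40 loss also lowers early vesicle numbers.
6. Drug-only samples and images with one channel shifted will help us assess background from accumulated autophagosomes.
7. Each allele will be expressed as (variant − deletion)/(full-length − deletion). We will nominate one that is reproducibly near zero and one that is reproducibly near one.

If the controls fail to separate, no allele will be nominated. The assay has thin support, confined to engineered cells, and may miss subtle defects, so independent repeats will precede any mouse order. We will describe the selected alleles in terms of delivery, since overlap does not establish LC3 lipidation on the receptor's own membrane.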